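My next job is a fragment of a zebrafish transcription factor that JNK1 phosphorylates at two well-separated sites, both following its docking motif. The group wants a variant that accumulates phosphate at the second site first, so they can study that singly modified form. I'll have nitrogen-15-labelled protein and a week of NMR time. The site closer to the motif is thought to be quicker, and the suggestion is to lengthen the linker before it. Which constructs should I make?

These data arise as phosphorylation shifts a residue's NMR signal: the original peak fades and a new one grows. The growth curve gives me a rate, but it can't tell me whether that rate comes from the site's surroundings or its distance from the docking motif.

That matters for the linker idea. In purified human c-JUN, local sequence largely sets the downstream order, and fast sites remain ahead when moved farther out. I can't assume a fish protein behaves likewise, particularly as results on this vary from lab to lab.

I'll therefore make the native fragment and a copy with the two sites exchanged, each with its neighbouring residues. Neither goes upstream of the motif, where c-JUN sites are strongly suppressed. I'll assign the peaks in both, collect spectra through matched reactions, and compare half-times.

Should speed travel with the segment, I'll build by relocating segments. Should it stay with the position, I'll work on the linkers. Anything in between means changing both, so this pair gets the NMR time first.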